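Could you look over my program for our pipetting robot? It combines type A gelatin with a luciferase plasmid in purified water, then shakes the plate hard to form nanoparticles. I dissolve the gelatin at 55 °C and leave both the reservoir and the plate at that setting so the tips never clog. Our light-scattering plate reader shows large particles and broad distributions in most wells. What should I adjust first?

Change the deck temperature first. Keep dissolving at 55 °C, but bring the gelatin, plasmid and plate to 37 °C before dispensing, and confirm this with a probe in a spare well. Hot gelatin pipettes easily, but expect it to give particles about twice as wide and far less uniform. Since your shaker differs from a vortexer, check the improvement with one plate at each temperature. If the particles need stabilizing, use heat once they have formed: four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, with no crosslinker.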